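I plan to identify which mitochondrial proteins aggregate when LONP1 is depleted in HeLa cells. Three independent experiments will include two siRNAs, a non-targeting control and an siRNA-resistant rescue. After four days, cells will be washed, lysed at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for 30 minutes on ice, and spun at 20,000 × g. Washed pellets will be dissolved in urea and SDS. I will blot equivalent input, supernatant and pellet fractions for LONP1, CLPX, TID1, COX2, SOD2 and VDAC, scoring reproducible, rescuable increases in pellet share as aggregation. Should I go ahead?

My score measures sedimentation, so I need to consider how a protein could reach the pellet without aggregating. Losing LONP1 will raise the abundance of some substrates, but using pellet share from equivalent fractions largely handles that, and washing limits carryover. Could depletion itself make a protein harder to extract? COX2 sits in the inner membrane, which may change over four days without LONP1. Any resulting shift would repeat with both siRNAs and reverse on rescue, just as aggregation would. Logic alone cannot say whether this happens. There is limited experimental evidence that COX2 can pellet after mild detergent yet be largely released by brief sonication, while aggregated CLPX and TID1 tend to stay insoluble.

I will go ahead, but split each lysate before the spin and sonicate one half in its Triton buffer, starting with eight 5-second pulses on ice. Both halves will then be spun and blotted identically. To check the power, I will confirm that SOD2 and VDAC are extracted while a known aggregating protein stays in the pellet. Rescuable increases that survive will support aggregation. Those that disappear will be reported as detergent-insoluble but sonication-sensitive, since either loose assemblies or poorly dissolved membrane could behave that way.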